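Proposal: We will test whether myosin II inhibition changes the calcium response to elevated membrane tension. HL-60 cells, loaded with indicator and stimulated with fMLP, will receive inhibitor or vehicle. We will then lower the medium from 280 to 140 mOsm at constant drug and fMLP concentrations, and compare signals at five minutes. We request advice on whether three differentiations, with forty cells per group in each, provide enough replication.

Review: The sample size depends on an earlier assumption, that a known change outside the cell produces a substantial change in its mechanics. Systems with reserve capacity can take up a moderate load with little change in state. Replication then gives an increasingly precise estimate of the response to a stimulus that was barely delivered.

If that happens here, similar calcium signals in the two groups would be read as evidence that myosin is dispensable for sensing tension. Yet stimulated HL-60 cells can remain polarized at 140 mOsm with no detectable increase in tether force, possibly because they release stored membrane or adjust their volume. At 70 mOsm, tension rises and polarity is lost. The threshold between these is unknown, and not every lab sees the same pattern, so the applicants should verify it.

I recommend a titration before fixing any numbers. Add one, two or three volumes of water, maintaining drug and fMLP, and measure tether force in the same cells beforehand and about five minutes afterward. Do this in both groups, since the inhibitor could shift the starting tension or the threshold. Select the mildest dilution that reproducibly raises force in both, and calculate replication from the variation between differentiations at that dose.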